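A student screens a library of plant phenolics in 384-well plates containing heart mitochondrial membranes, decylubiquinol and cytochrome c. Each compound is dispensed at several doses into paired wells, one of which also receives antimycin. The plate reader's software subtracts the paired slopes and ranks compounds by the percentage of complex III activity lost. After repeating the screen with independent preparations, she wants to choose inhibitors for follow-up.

Every score is a difference between two rates, so it falls when the total drops or when the background climbs.

**1. Why might a top hit not be an inhibitor, despite its matched well?**

A redox-active phenolic can compete for the substrates, making side reactions faster when the enzyme is blocked than when it works. Suppose the total remains 60 while background goes from 10 to 35. Calculated activity halves, although the uninhibited well never slowed.

**2. How should she sort the hits?**

She should export total rates, T, and antimycin rates, B, and plot them beside S = T − B against dose in the same absolute units. She then calculates ΔS = ΔT − ΔB relative to vehicle, with confidence intervals across preparations. Lower T with unchanged B supports inhibition, higher B with unchanged T suggests interference, and lower T with higher B may mean both. An imprecise T cannot be called unchanged.

**3. What should follow when B rises?**

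She should record inhibition as unproven and run membrane-free wells with each substrate and both, although these can miss a membrane-dependent bypass. Oxygen consumption provides an independent check for concealed inhibition.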